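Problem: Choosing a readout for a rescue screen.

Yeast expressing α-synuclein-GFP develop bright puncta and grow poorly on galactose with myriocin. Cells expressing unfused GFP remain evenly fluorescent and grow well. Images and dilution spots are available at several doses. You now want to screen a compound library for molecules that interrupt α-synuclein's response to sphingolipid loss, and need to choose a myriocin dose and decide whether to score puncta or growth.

Likely complication: Either readout may reflect general mishandling of membrane-targeted proteins. Sphingolipid inhibition can send harmless plasma membrane-anchored GFP into puncta in most cells, about as readily as α-synuclein, and can make it toxic. Unfused GFP escapes because it scarcely loads trafficking. Your screen could therefore select compounds unrelated to α-synuclein.

Remedy: Choose the conditions against an inert protein with the same destination.

1. Attach the last nine residues of Ras2 or Ste18 to GFP's extreme C terminus, where lipidation can occur. Make both if possible, as their delivery routes may differ.
2. Assemble α-synuclein, anchored GFP, soluble GFP and binding-impaired A30P in the same vector with the same promoter.
3. In untreated wild type, verify that anchored GFP outlines the cell, leaves growth intact and is about as abundant as α-synuclein.
4. Expose all constructs to every dose. Begin below 1 µM myriocin, which can already have strong construct-dependent effects, and retain doses at which soluble GFP cells grow well.
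5. Count cells with puncta about six hours after induction, and measure growth at about three days. Analyze these separately, because abundant puncta may accompany little toxicity.
6. For each construct, divide growth with myriocin by growth without it. Compare α-synuclein's ratio with anchored GFP's.

Decision: Screen at a dose and with a readout for which α-synuclein responds clearly more than anchored GFP. Only that excess might be specific. If puncta are shared, do not use them as a measure of specific aggregation. If growth loss is also shared, the assay reports a general defect. Retest hits on anchored GFP, and if you cannot, state that they might rescue any abundant membrane-targeted protein.

Limits: This advice rests on imaging and qualitative growth assays in overexpressing yeast. Oxidative stress, lifespan and neuronal responses need their own controlled tests. Lipid anchors also differ from α-synuclein's amphipathic helix, so similar behavior does not prove a common mechanism.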